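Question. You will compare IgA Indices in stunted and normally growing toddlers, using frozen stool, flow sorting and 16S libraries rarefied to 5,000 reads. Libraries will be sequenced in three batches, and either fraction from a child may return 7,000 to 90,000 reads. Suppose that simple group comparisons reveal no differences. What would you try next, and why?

Model answer. Each score combines two measurements made with unequal effort, and the inequality varies between subjects. If a score tracks such an incidental quantity, a group comparison mixes its effect with the one sought. In mouse eyeblink conditioning, for instance, stray eyelid movements make up more of a poor learner's detected blinks, so a timing score partly reports how much was learned.

Here the incidental quantity is the relative depth of a child's IgA+ and IgA− libraries. It could add scatter or offset a true difference, so that altered targeting is missed. Its direction cannot be assumed.

Rarefying to a common count does not guarantee freedom from this effect. I would return to the unrarefied counts and record rel_depth = log2(IgA+ reads / IgA− reads). I would test rel_depth and batch by PERMANOVA, then test growth group after both, permuting within batches. For each taxon I would fit index ~ group + rel_depth + batch + age + sex, control the false discovery rate and bootstrap any hits, reporting the unadjusted results alongside.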